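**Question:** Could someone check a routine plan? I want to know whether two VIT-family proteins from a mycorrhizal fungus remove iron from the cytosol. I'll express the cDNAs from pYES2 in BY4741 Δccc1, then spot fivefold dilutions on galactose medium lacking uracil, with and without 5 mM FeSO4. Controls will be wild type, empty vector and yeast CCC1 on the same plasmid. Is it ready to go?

**Best answer:** You are testing foreign proteins of unknown strength in one host, and validating that host with its own native protein. A native gene can restore growth easily where a less effective substitute is marginal, and marginal phenotypes often come and go with strain background.

So CCC1 could rescue beautifully in BY4741 while both fungal proteins appear dead. You would have a convincing figure and, possibly, the wrong conclusion.

I can't say that this will happen with fungal proteins. It does happen with some of their plant relatives, the VTLs, which give partial rescue in DY150 Δccc1 but none in the BY4741 version. The evidence is slight and the mechanism unknown, but I would change one item in your plan because of it.

Begin with DY150 Δccc1 and its parent, and put every control in that background. DY150 derives from W303, so deleting CCC1 in another W303 strain is a fallback, provided that you validate it. Add a plant VTL known to complement, which should show whether partial rescue is detectable. If you go ahead in BY4741, leave any negative uninterpreted until you have repeated it in DY150.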